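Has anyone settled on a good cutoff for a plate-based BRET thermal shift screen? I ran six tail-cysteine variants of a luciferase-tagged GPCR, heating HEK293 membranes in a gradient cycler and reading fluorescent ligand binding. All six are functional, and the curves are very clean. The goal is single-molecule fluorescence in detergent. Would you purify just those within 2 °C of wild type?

I would use no cutoff, because even a precise membrane ranking can reverse in detergent. A variant missing its palmitoylation site could pass your filter and become very unstable when purified. Another could miss by several degrees and end up close to wild type. Switching the readout to BRET does not change that, since you still heated the receptor in a bilayer.

Make small preparations of all six plus wild type in your imaging detergent, with equal ligand and cholesteryl hemisuccinate. Set the cycler near 40–42 °C, tuning it until wild type decays measurably, and transfer samples to ice over time. Choose by A(t)/A(0), where A is background-subtracted activity. G protein activation needs only about 20 ng per reaction.

Also identify the acylated cysteine by tandem mass spectrometry, since your curves cannot locate it. Digest without reduction or alkylation, look for a 238.23 Da addition, and keep that residue. Nondetection does not exclude acylation.

Support for this comes from just one receptor, so plot your two rankings together to see whether yours behaves similarly.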